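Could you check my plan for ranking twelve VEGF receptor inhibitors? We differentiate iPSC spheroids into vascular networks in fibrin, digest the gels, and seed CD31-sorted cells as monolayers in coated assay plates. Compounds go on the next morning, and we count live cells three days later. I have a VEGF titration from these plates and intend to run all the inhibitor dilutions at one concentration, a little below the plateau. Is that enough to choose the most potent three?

Go ahead with your single, submaximal VEGF concentration. One medium becomes misleading when compounds act on intact stem cell spheroids, where endothelial and mural cells develop together and can build networks by different routes with or without added factors. Your compounds only meet sorted endothelial cells in a monolayer. The spheroids are just their source, and you are measuring growth and survival in response to the VEGF you supply.

Take the concentration giving about 80% of the maximal response, and keep seeding density and solvent constant. Include vehicle wells with and without VEGF on every plate to define the assay window. For each inhibitor dilution, calculate:

Percent inhibition = 100 × (VEGF vehicle count − treated count)/(VEGF vehicle count − no-VEGF vehicle count).

Fit the curves, repeat with independent cell preparations, and rank by IC50 with confidence intervals. Inspect any wells that fall well below the no-VEGF control, since general toxicity may be contributing. Then take your best three forward, reporting the VEGF concentration alongside their potencies.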